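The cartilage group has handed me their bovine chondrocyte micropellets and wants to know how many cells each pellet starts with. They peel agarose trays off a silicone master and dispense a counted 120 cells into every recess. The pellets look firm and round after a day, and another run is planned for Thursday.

I can only say "at most 120" so far. Peeling can tear the gel, and torn walls catch cells even though nothing adheres to agarose. Coating the master would not assure me otherwise. Anywhere from a tenth to half could be stuck, mostly for days, though that range is too shaky to calculate with. On Thursday I will label cells for several spare recesses per casting and scan them top to bottom at a set starting time. Delivered cells minus cells outside the pellet is the figure I will send back, alongside the seeded count.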